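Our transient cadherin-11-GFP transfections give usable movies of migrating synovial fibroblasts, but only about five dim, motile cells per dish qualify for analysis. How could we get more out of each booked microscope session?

Your best gain is probably a stable, uniformly dim population. Transient transfection gives mostly negative or overloaded cells, and excess cadherin probably restrains the bright ones.

I'd move the fusion into a lentiviral vector with a PGK or UbC promoter and infect early-passage cells to about 20 to 30% positive, so most carry one copy. Sort a dim pool, check that it matches your usable cells in brightness and untransduced cells in speed, and freeze aliquots. Allow about three weeks once you have virus, and avoid cloning, since primary synovial fibroblasts senesce.

Meanwhile, these should help your next session:

- Replace half to three quarters of the plasmid with empty carrier DNA, and compare imaging at 48 and 72 hours, as expression falls.
- Sort dim transfectants the day before and replate them in a small area, adding untransfected cells if you need contacts.
- Use a multiwell glass-bottom chamber, run a quick tile scan, and film 15 to 25 positions every five minutes with hardware autofocus.
- Scout beforehand on another microscope using gridded dishes, so booked time goes to filming.

If virus is unavailable, piggyBac also gives stable pools, provided your cells have passages to spare. Whichever you use, set your brightness limits in advance and record the fraction that moves, so that selecting motile cells doesn't hide an effect of the construct.

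If you only need localization, a passive reporter that pairs with endogenous cadherin might keep brighter cells moving. Delete extracellular repeats EC2 to EC4 and replace the cytoplasmic tail with GFP, since keeping the tail risks a dominant negative. This is unproven for cadherin-11, so check speed, plus colocalization and co-immunoprecipitation with full-length protein.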